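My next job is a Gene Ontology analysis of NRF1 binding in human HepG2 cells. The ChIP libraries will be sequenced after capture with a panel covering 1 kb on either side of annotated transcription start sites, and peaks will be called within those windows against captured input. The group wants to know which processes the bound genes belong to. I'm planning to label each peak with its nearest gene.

These peaks will come from two rounds of selection, first by the antibody and then by the capture probes. That determines where a peak can turn up.

With genome-wide libraries, I'd have sites more than 5 kb from any start site and might reach for an enhancer-gene map. Then I'd need to watch for peaks with no supported link, because in human transcription factor enrichment with Poly-Enrich, a map significantly outdoes proximity only if those peaks still go to their nearest gene.

But our calling windows stop at 1 kb. Every peak will be a promoter peak, so there are no distal leftovers to rescue and no reason to load a map.

I'll check that the panel and annotation share a genome build, assign each peak to the closest start site, and flag promoters shared by two genes. The background should be the genes the panel covers, and I'll correct the term tests for multiple comparisons. Nearest-gene labeling stands, and I'll report the result as enrichment of NRF1 promoter binding.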